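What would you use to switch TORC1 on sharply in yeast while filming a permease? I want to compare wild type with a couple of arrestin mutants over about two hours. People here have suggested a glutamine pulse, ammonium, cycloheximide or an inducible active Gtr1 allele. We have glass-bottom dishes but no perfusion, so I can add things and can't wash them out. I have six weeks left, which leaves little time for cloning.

I'd add glutamine to proline-grown cells. It activates TORC1 within minutes, sustains that activity and needs no washout or cloning. The exception is a permease that transports glutamine, such as Gap1 or Gnp1, where substrate-induced endocytosis would confound the result.

1. Grow cells to OD 0.3 to 0.5 in glucose minimal medium with 0.1% proline. Use prototrophs or complement the markers, because supplements can trigger endocytosis.
2. Settle them on concanavalin A-coated dishes in 1 ml at 30°C and record a ten-minute baseline.
3. Gently add 1 ml of warm medium containing fresh glutamine, for 3 mM final. The large volume mixes quickly.
4. Image every five minutes at low power, with a medium-only dish to control for bleaching.
5. Pretreat another dish with 200 ng/ml rapamycin for 30 minutes to test TORC1 dependence, and confirm activation once by blotting for Sch9 or Rps6 phosphorylation.

Ammonium at 10 to 20 mM is better for Gap1 in Sigma1278b, but S288C responds poorly, and Can1 mostly recycles unless YPT6 is deleted. Cycloheximide at 25 to 50 µg/ml suits cells that need amino acid-rich medium and stops new permease synthesis, although it activates TORC1 indirectly. Skip Gtr1, since induction is slow and the cloning would eat your six weeks.

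Pilot glutamine and cycloheximide on wild type and the mutants this week, then use the cleaner response. For cycloheximide, grow cells on ammonium without your permease's substrates, provided it stays at the surface there. On proline, the drug can remove Can1 in Sigma1278b without its usual arrestins, making mutants look normal. Other permeases may differ, so try both media before ruling an arrestin out.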